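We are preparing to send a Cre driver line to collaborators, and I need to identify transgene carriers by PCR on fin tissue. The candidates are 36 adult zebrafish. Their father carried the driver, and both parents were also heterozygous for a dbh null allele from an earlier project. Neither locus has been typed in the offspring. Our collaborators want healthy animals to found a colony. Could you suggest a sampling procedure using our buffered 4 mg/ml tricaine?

Anesthetize all 36 in 0.08 mg/ml tricaine, half the usual strength, from the very start. Although you are screening for Cre, about nine of these fish will also be dbh−/−. Adults of that genotype are often killed by the 0.16 mg/ml used in an ordinary transgene screen, but they survive the half dose. Appearance will not identify them, and a run of smooth recoveries may only mean that you have not netted one yet.

1. Calculate the stock volume as target concentration times bath volume divided by stock concentration. A 300 ml bath takes 6 ml of your stock and 294 ml of system water.
2. Immerse the fish individually. Take the tissue as soon as the animal rolls over and ignores a soft tail pinch, with its breathing still regular.
3. Be patient with induction and leave the concentration alone, as the safety of anything in between is unknown. Should a fish keep responding, let it wake unsampled and settle on an alternative with your veterinarian.
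4. Place each sampled fish directly in clean system water, and irrigate its gills if breathing becomes irregular. Stay until it swims properly, and look again that afternoon and the next morning.
5. Run both the Cre and dbh assays on every sample, including any from dead fish. The half dose reflects just one laboratory's practice, so compare losses and recovery times across dbh genotypes to check it.
6. Choose Cre carriers that are wild type or heterozygous at dbh as founders. Homozygous adults sometimes die while mating or soon afterward, which makes them a poor basis for a colony.

Put the dbh genotypes and the anesthetic advice in the shipping papers, because crossing two heterozygotes will produce homozygotes again. Fish confirmed as wild type at dbh can have the regular dose in future.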